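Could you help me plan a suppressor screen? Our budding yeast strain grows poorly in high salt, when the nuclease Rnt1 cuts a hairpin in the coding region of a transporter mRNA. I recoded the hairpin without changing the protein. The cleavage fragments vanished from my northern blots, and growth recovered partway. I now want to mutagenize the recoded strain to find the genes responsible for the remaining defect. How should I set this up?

Partial rescue arises from two things added together: the cleavage you removed and anything your new bases introduced. Synonymous changes can create a splice acceptor that pairs with an upstream donor and sends the RNA into decay. Your blots would still show no cleavage, and your screen could return suppressors of a defect you built. Validate the parent strain first.

1. Search the edit and its flanks for a new pyrimidine, adenine, guanine motif, especially following a donor, branch point and pyrimidine-rich tract.
2. Delete a few codons in frame at the hairpin tip. Confirm that the protein works and cleavage is lost.
3. Run RT-PCR from upstream of the donor to beyond the edit and native acceptors, and sequence unexpected products.
4. Disable the donor in the unedited, recoded and deletion backgrounds, and compare growth side by side.

Suspect added splicing if the deletion outgrows the recoded strain and donor loss closes that gap while doing little alone. Screen with an allele free of new junctions, provided it still leaves a defect worth screening.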